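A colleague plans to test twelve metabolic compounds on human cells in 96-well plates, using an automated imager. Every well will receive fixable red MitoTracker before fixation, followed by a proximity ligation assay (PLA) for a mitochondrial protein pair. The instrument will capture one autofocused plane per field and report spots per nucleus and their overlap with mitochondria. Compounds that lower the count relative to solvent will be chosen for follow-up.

The ranking depends on spot counts, so the plate layout needs attention. In coverslip work on HCT116 cells, samples loaded with MitoTracker Red CM-H2XRos show fewer PLA spots, by an unknown amount. Whether that applies to this plate assay needs checking before stained wells are trusted for numbers. Staining all wells equally does not guarantee that any loss is equal across compounds.

The single plane is also a weakness, because it samples only part of each cell. Imaging depth might even explain the coverslip observation, although interference by the dye remains possible.

I recommend paired wells for every treatment, processed together, with dye in only one of each pair. This is a precaution and has not been shown to improve counts. Acquire full-depth stacks of dye-free wells, project them, apply one threshold from wells lacking a primary antibody, and divide spots by nuclei. Assess overlap in single planes of the stained wells. Measure mitochondrial content by immunostaining if compounds alter membrane potential, and normalize where content differs.

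Choose follow-up compounds from the dye-free wells.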